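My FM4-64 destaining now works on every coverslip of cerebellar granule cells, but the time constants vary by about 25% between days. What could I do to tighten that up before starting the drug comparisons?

A 25% spread between days is fairly ordinary for primary cultures, so I'd start the comparisons and design around it. Run vehicle and drug on sister coverslips each day, in randomized order, and analyse log time constants with culture as a blocking factor. Shared daily variation then largely drops out.

The most useful thing to tighten is temperature. Measure it at the coverslip with the perfusion running and hold it within about half a degree. Next, fix bath depth and electrode position, and set the current comfortably above the level where destaining stops getting faster. If you use potassium, keep the flow and exchange time constant instead. Stay within a day or two of the same culture age, and standardize plating density, time since feeding, calcium concentration, and loading and wash times. Cells grown in 25 mM potassium also need a fixed repolarization period, say ten minutes, before loading.

FM4-64 leaves membranes slowly, so dye clearance can also affect the time constant. This may not matter in your cells, so check once with 1 mM ADVASEP-7 flowing during unloading. If that speeds destaining, use it throughout the series and confirm that the faster-dissociating FM2-10 destains no faster.

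Use the same fitting window throughout and record to a clear plateau, because an uncertain floor shifts the time constant considerably.

Two or three coverslips per condition across five or six cultures is a reasonable start, refined using your within-day scatter. For small effects, try two rounds of loading and unloading on the same field, adding drug before the second unloading, and compare that ratio with vehicle repeats.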